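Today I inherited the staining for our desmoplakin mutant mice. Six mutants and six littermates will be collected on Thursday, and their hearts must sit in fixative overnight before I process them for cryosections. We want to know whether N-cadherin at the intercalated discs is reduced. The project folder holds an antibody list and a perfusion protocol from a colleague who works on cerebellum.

I will use plain 3% glyoxal, made from 15 mL of 40% stock and 185 mL PBS, for perfusion and overnight immersion at 4°C. Copying a brain glyoxal recipe would bring in acetic acid, and even 0.8% can leave cardiac N-cadherin about as poorly stained as overnight paraformaldehyde does. I could hardly detect a loss if the littermates' discs were already faint. The 9% glyoxal/8% acetic acid version also shrinks muscle. Ethanol stays out too. Since the evidence is slim, I will test each additive separately on spare hearts before ever adopting it.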